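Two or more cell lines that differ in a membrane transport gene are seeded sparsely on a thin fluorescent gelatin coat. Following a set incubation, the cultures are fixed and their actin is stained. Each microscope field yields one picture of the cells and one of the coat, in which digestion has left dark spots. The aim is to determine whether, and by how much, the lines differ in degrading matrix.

Start from what makes a spot. A cell may digest its own attachment site, release protease that acts elsewhere, or move on and expose an old hole. The coat also has flaws. Released protease, often carried on vesicles, can change much more than local digestion. Under-cell counts overlook that change, and pooled counts average it with the smaller one. The steps follow from separating these sources.

1. Location provides the first division. Threshold actin and fill holes to form a mask. The cell-free area A is the field area minus the mask area.
2. Count spots blind, recording I inside the mask and O outside. Overlap with actin puncta supports calling inside spots invadopodia. For automated counting, fix one threshold and size limit against manual counts, retaining small spots.
3. Local digestion depends on how many cells participate and how active each is. With n degrading cells among N, report 100 × n/N and I/n.
4. Outside spots cannot be assigned to individual cells, and their number depends on the gelatin in view, so report O/A. This does not correct for the number of secreting cells, so match density and incubation time. Compare all three readouts over at least three independent experiments.
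5. Flaws occur without cells, so measure them on an incubated, unseeded coverslip. Bare regions of seeded coverslips may be truly degraded. If O/A does not exceed the blank, under-cell measures are enough.
6. Footprints depend on movement, which depends on substrate. Track cells on the same gelatin, for example every 10 minutes for 16 hours. If the line with higher O/A is no faster, greater travel is unlikely to explain it, though more active cells could leave more footprints.
7. Secretion predicts protease outside cells. Run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Seek the protease and CD63 at distant spots and in pelleted vesicles, then deplete the protease and repeat the readouts.

Crowded cultures defeat the method, and fixed images cannot distinguish secretion from overlapping trails. If spots merge, measure degraded area in each compartment. Evidence across cell types is thin, so compare separate and pooled values in your own lines.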